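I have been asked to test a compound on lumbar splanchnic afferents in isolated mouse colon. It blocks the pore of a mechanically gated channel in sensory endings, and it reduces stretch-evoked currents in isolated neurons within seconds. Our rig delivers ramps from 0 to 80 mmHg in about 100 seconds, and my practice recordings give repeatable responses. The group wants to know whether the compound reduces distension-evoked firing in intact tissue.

Is our ramp a suitable stimulus? It would worry me if the drug acted on substance P release or NK1 receptors. Firing during a brief ramp has no detectable substance P component, so such a drug could work and still look inactive. That job would call for a slow distension to 120 mmHg over about 10 minutes.

This compound, however, blocks the channel that turns stretch into current. Transduction operates during every ramp, and no peptide has to be released for the block to show. The usual protocol fits.

I will suppress contractions with atropine and nifedipine at 10 µM each, then repeat the 0-80 mmHg ramp at 6 mL/h until responses are stable. Separate preparations will receive compound or vehicle before further identical ramps. I will subtract resting firing, express each response as a percentage of its pretreatment peak, and compare the pressure-response curves between groups. I will also check compliance, since a change in the wall could alter firing. A reduction with unchanged compliance would support an action on the afferents.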